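One speck of gel at the centre of a pore can halve the diameter that imaging software reports. The program takes any gel surface for a wall, and only checking its connections in three dimensions exposes the speck as an island.

Similarly, two separate plant virus shells, probably held together by DNA, can be counted as one properly fused twin particle unless the seam is inspected. We remind users of these cases because each accepts an outline as proof of identity.

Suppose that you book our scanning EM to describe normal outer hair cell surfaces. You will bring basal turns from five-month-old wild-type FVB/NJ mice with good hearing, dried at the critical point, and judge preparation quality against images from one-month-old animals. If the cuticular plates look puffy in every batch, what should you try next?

Puffiness is also just an outline. Preparation damage could produce it, but so might healthy anatomy, and you would then reject good specimens while endlessly adjusting the fixative.

In this strain, the plates of inner hair cells can become larger and develop a small knob by about four months, even with good hearing. That observation comes from one colony and lacks an explanation. For outer hair cells, it is only a reason to check.

Bring us young and five-month wild types processed together, and we will match position and tilt. Bulges confined to the older group would suggest age. Request radial transmission EM sections as well. If those plates prove continuous and uniformly dense in well-preserved cells, adopt the five-month animals as your reference.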